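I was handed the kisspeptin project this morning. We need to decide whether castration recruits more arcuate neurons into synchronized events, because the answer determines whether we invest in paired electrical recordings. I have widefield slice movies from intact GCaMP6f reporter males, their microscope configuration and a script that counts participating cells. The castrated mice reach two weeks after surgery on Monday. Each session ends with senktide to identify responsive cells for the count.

A rushed count could mistake a difference in detectability for recruitment. These neurons can rest severalfold brighter after castration, with a constitutive promoter, seemingly unchanged indicator protein and no rise in baseline event rate. The inherited configuration could clip their peaks, while dimming everything could hide participating cells in intact slices.

First, I will pilot senktide in both groups and look at raw peak intensities. This matters most, since the brighter tissue also responds more strongly, and no script can restore clipped values.

Second, I want resting brightness on record, so every slice gets an initial recording at one shared, nonsaturating setting. I will compare event-free fluorescence after background subtraction, nesting cells within slices and mice.

Third, if the pilot finds no setting that suits all the movies, I will lock gain and exposure and alter only the light to align baseline histograms. My starting target puts the 90th percentile below about 30% of the camera's range. Intact slices may take almost full power.

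Fourth, I will write down every setting and measure power at the sample. Matching conceals the original brightness difference, but I can estimate it from (fluorescence − camera offset)/(power × exposure).

Fifth, I will convert traces to (F − F0)/F0 using each cell's resting fluorescence as F0, and make the script scale its threshold to that cell's noise. An equal absolute rise looks smaller against a larger F0, so I must be careful with amplitudes.

Before counting participants, I will confirm unsaturated peaks and comparable adjusted baselines and bleaching. Only then can the counts guide our decision.

Support for the brightening comes from a single laboratory, so I will trust my own pilot for its size. Blaming expression would require a protein measurement, and claiming higher resting calcium would require calibrated ratiometric or lifetime imaging.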